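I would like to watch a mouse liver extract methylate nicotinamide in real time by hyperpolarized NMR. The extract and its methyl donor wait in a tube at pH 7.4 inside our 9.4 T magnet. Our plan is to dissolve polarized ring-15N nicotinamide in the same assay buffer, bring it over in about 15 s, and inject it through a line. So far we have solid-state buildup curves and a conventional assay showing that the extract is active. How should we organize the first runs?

Keep the extract at pH 7.4, but let the substrate travel at pH 12–13 and neutralize it only on arrival. In assay buffer, its ring nitrogen loses polarization with a time constant of a few seconds between the magnets, leaving well under 1% for your enzyme. Being four units above the pKa is insufficient, since the lifetime continues to lengthen into strong alkali.

1. Polarize a stock containing no base, because prolonged contact converts nicotinamide to nicotinate.
2. Dissolve it in ordinary water containing 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH, set to pH 13. Check that the output is at pH 12–13. No protective agent or transport magnet is required. Avoid D2O, which cannot save a neutral sample and reduces lifetime and polarization in an alkaline one.
3. Record a first run without acid or extract. You should find a resonance near 300 ppm with a T1 of about half a minute, after applying 1/T1 = 1/T1obs + ln(cos α)/TR for flip angle α and pulse spacing TR.
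4. Titrate a mock dissolution to find how much acid brings it to pH 7.4.
5. Rehearse adding that acid at the magnet, as close to the bore as possible. Every second counts here, as a few seconds of shaking in the stray field can remove most of the signal. Two substrate peaks suggest incomplete mixing.
6. For the assay, neutralize, inject into the extract immediately and acquire. Expect the substrate T1 to drop to around 15 s, and measure the final pH afterward.
7. If you quantify polarization from an alkaline thermal sample, add in the newly formed nicotinate peak about 1.8 ppm upfield.

Support for this approach comes from one instrument, and results elsewhere are inconsistent. Before spending extract, compare a neutral transfer with your alkaline transfer plus neutralization. Good substrate signal still does not guarantee enough turnover to see product.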